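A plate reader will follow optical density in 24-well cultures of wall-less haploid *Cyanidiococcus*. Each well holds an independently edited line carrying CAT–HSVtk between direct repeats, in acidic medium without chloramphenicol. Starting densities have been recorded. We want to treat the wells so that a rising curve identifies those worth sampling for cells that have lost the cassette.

The customary treatment, ganciclovir, works in *Galdieria* but barely slows marked *Cyanidiococcus*. Density reflects carriers plus recombinants:

N(t) ≈ N₀[(1 − f)exp(at) + f exp(bt)].

Here f is the tiny initial recombinant fraction, and a and b are the respective net growth rates. Recombinant odds rise as exp[(b − a)t], so with a near b, carriers dominate the curve.

Make a negative by using 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU). Expect most carriers to die by day 7 and recombinants to emerge around day 21. These conditions come from one background, so verify carrier death and wild-type survival in your plates.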